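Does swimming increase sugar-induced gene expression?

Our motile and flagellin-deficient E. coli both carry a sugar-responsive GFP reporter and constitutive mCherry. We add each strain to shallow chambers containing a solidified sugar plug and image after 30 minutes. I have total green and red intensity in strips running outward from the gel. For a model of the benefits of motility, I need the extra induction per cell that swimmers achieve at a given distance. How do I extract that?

Most people would calculate green/red for each strain and compare them strip by strip. Near the plug, that may compare bacteria with empty liquid. Non-swimmers can leave a vacant band there, probably because filling fails to displace a stagnant layer that only swimmers cross quickly. Their ratio would report background, which your model would turn into a physiological effect.

First locate the gel boundary in transmitted light. Count cells in strips no wider than 10 µm and divide by the distant plateau. Estimate the gap as the distance where non-swimmer density reaches half that plateau. Exclude strips with too few cells, then compare background-subtracted green/red only where both strains are present.

Inside the gap, your requested comparison cannot be measured, so enter it as missing. For a reference there, use a swimming mutant lacking the relevant chemoreceptor, recognising that this tests the benefit of sensing rather than of swimming.

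The band is documented in just one chamber design. Check yours with a buffer plug: a loading gap should appear immediately, exclude cell-sized beads, and admit swimmers.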